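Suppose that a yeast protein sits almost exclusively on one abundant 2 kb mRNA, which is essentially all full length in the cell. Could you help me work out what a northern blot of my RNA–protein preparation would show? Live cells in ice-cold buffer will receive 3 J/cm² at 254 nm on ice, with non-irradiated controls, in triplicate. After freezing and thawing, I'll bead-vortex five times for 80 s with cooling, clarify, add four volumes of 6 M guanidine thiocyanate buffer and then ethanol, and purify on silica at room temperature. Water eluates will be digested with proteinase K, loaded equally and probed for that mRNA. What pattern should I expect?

Let's start with what the probe sees, which is a sequence and the length of the RNA carrying it. Silica binds free RNA as well as crosslinked RNA, and proteinase K reduces any attached protein to a remnant too small to shift a 2 kb transcript. If our protein never bound this mRNA at all, we would get essentially the same blot.

Could we lose the band during extraction? We have nearly seven minutes of bead vortexing, plus clarification, before guanidine stops the nucleases. To erase most of the band, we would need more than about one cut per molecule, since one random cut on average leaves 37% intact. Cold yeast bead lysates ordinarily yield largely intact mRNA, and an RNA this short is not easily sheared. Some nicking is likely, but wholesale degradation is not, provided we keep the lysate cold and move promptly. Any such damage would appear in the unirradiated lanes too.

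Then we have the UV. At 3 J/cm², we should expect multiple photolesions per transcript, even with cells shielding one another. However, these are mainly pyrimidine hydrates and dimers, and backbone breaks are far rarer. Lesions that would stop reverse transcriptase usually leave a long probe plenty of sequence to pair with. Some breakage, RNA–RNA crosslinking and loss of crosslinked material at clarification could still weaken the band.

So we should expect a main band at about 2 kb in both sets of lanes, probably somewhat weaker after UV, with more trailing below it and perhaps faint slower material above. We should see neither a protein-dependent shift nor UV enrichment. Cells extracted directly into hot phenol would give us a useful integrity reference. The blot will describe the total recovered transcript, so showing that our protein is attached needs a western of RNase-treated eluate, with and without UV.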